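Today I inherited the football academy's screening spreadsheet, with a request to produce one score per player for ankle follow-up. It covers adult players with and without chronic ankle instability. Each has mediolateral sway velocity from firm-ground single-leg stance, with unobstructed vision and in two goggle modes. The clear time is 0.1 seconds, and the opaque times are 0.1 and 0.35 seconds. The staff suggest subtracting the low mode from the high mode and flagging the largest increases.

I should score each mode against unobstructed vision and drop the proposed ranking. Subtraction assumes that the high mode delivers more of the same disruption. Using opaque / cycle and 1 / cycle, I get 50% occlusion at 5 Hz and 78% at 2.2 Hz, so occlusion rises while frequency falls.

What would their score do? Healthy players should land near zero, because their sway has probably plateaued by the first mode. Players with instability could land at or below zero if quick flicker troubles them more. Flagging the largest increases might then miss exactly the people we want.

I will make two columns of 100 × (condition − baseline) / baseline, and test the group-by-mode interaction two-sided before combining anything. I expect the faster mode to separate the groups better, but support for that is limited, so our own data must confirm it before I propose a cutoff. I also need the running order and retry counts. If everyone did the faster mode first, I will request a counterbalanced retest to rule out practice.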